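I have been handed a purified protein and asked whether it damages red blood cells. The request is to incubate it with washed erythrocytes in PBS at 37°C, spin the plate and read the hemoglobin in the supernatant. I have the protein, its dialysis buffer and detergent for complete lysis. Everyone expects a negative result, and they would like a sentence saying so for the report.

A negative claim depends on what I call zero, so I should settle that first. Washed cells can lyse appreciably in protein-free PBS, and added protein can protect them. My sample could prevent some background lysis, cause some of its own, and finish level with the buffer. Dialysate has the same weakness.

So my zero will be bovine serum albumin (BSA) in the sample's buffer, matched by molarity at every dose, and also by mass if the sizes differ greatly. I will run sample, BSA, buffer and detergent wells together, and take a time-zero sample to see how much background develops. From the absorbances I will calculate:

Percent hemolysis = 100 × (A_test − A_BSA) / (A_full − A_BSA).

Buffer gets reported separately. If it agrees with BSA, the choice hardly mattered, but I cannot know that beforehand.

A small excess over BSA might only mean weaker protection, so I would want a dose response and a second inert protein before calling it activity. I will not write "non-hemolytic" just because the sample equals PBS.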